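A heartworm larva raised in a dish wriggles normally, but at two weeks it is only about half the length of one from an animal. It can also be paralysed by far less drug, probably because it is frail. The general point is that sensitivity measured under artificial conditions may belong partly to those conditions.

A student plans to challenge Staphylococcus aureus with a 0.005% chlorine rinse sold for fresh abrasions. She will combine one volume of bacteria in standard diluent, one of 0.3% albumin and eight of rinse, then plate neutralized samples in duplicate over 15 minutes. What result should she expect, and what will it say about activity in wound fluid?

She too is using a laboratory substitute to forecast susceptibility in a host.

| Part | Heartworm | Rinse test |
|---|---|---|
| Real setting | Animal | Acute exudate |
| Substitute | Culture dish | Dilute albumin |
| Challenge | Drug | Chlorine |
| Probably missing | Normal development | Peptides that consume chlorine |

The comparison suggests a flattering result, though it cannot supply the size. At this strength, chlorine performs well in low albumin and is inactive in equally diluted acute exudate. She would credit the rinse with activity that wound fluid abolishes.

The last row shows why the remedies differ: the larvae need different rearing, while her bacteria need a different liquid. Its makeup matters more than its protein content, and albumin with erythrocytes can understate killing by stronger chlorine rinses. She should suspend the bacteria in broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L salt, keeping her albumin and volumes unchanged. The resulting 2 g/L peptone and 0.3 g/L albumin approximate acute exudate much better, and she should expect little or no killing in them.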